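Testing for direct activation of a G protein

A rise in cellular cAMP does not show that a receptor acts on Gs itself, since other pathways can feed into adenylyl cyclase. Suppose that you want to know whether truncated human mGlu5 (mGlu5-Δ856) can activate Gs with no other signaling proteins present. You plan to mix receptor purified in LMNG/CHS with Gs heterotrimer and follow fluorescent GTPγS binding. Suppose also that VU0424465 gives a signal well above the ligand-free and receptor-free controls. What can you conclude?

You can conclude that the receptor is able to activate Gs directly, and the detergent assay is sufficient to show it.

Detergent becomes a concern when an argument depends on a response being absent. In LMNG/CHS, this receptor stops activating Gs when glutamate is added alongside VU0424465, although Gq still responds. In lipid bicelles, the same two ligands do activate Gs. Anyone claiming that a ligand condition excludes a G protein must therefore repeat the comparison in lipid, starting with 12% DMPC:CHAPSO bicelles at 2.8:1.

Your argument depends on a response that is present. Whatever the receptor might do in lipid, it has promoted nucleotide exchange in a mixture of purified components. Carry out the standard procedure:

1. Check the purity of the receptor and heterotrimer, since a claim of direct activation depends on knowing what is in the tube.
2. Prepare reactions in LMNG/CHS buffer with final concentrations of 20 nM receptor, 100 nM Gs and 10 µM VU0424465.
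3. Prepare a control with receptor and vehicle, and another with ligand and Gs but no receptor. Match the solvent and detergent concentrations throughout.
4. Add BODIPY-FL GTPγS to 100 nM and record fluorescence for 10 minutes at 15 °C.
5. Compare the rise in fluorescence with both controls. The vehicle control shows how much depends on the agonist, while the receptor-free control accounts for spontaneous exchange and any effect of the compound on Gs or the dye.
6. Repeat with independent preparations and report the variation.

Name the construct, ligand and detergent in your conclusion. With a reproducible signal above both controls, report that VU0424465-bound mGlu5-Δ856 directly activates Gs in LMNG/CHS, and proceed without a lipid repeat.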